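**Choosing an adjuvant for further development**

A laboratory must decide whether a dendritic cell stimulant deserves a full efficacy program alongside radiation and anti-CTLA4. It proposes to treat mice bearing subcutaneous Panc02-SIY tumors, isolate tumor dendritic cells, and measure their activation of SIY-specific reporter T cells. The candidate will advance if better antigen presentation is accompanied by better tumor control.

This decision depends on how the tumors are established. Unaided growth is preferable when dependable. Where it is not, pilot 200 µg of validated depleting anti-CD8, delivered once intraperitoneally as 2.5–5 million cells are implanted. For a pancreatic line bearing a model antigen, this yields universal take and faster growth, with CD8 cells back after some three weeks. Count blood CD8 cells at about day 3 and weekly. Proceed only if take exceeds that of isotype controls and counts fall, then nearly match theirs by treatment.

It is tempting to regard these hosts as fully restored, and to blame the candidate if good presentation brings no cures. Yet in some models, radiation plus anti-CTLA4 stops curing tumors when immunity was briefly blocked at implantation. Trafficking blockade does so even with normalized blood counts. Evidence does not yet settle the matter for treatment begun three weeks after anti-CD8.

Accordingly, run the same regimens in undepleted mice with comparable tumors, and examine CD103 on intratumoral SIY-specific CD8 cells in both sets. Advance a candidate that improves presentation and control in undepleted hosts, even if it disappoints in depleted ones.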